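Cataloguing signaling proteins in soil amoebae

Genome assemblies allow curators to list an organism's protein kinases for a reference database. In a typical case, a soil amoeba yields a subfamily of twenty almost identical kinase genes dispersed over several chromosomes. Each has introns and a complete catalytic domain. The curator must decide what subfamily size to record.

Twenty convincing genes may be one gene of a large DNA virus integrated twenty times. Introns and catalytic motifs cannot distinguish these possibilities. Before recording a number, align the flanking DNA and extend any shared sequence to its ends. Search that unit for viral polymerase and structural genes, then divide its total nonoverlapping matched length in the assembly by its own length. If this copy number resembles the kinase count, suspect viral cargo. Confirm each gene's location, and catalogue those inside the virus separately from the amoeba's paralogs.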